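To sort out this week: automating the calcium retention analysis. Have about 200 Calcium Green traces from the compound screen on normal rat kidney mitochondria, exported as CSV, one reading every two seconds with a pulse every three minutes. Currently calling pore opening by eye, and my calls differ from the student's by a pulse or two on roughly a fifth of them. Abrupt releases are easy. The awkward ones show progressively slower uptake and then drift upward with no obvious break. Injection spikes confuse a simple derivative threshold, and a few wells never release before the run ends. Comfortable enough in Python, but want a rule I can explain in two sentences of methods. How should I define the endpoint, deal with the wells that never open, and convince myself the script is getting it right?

I'd define the endpoint as failure of net uptake, which captures both abrupt release and gradual drift. For the methods: "Fluorescence slope was fitted from 30 to 170 seconds after each addition, and uptake failure was defined as the first of two consecutive intervals with a nonnegative slope and signal remaining above baseline. Retention capacity was the cumulative calcium added before that pulse, per mg protein."

1. Fit each window with scipy.stats.theilslopes, which tolerates stray spikes. Requiring an elevated signal, initially half a pulse height above baseline, stops fast, completed uptake from counting as failure. Flag failures in the final interval and possible dye saturation for review.
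2. Treat wells that never open as right censored at the total calcium delivered. Report them as greater than that amount, since dropping them discards your best potential hits. Rerun those compounds with more pulses, and flag wells with no initial uptake separately.
3. Tune on about 40 traces, freeze the settings, then test on 40 others that you and the student score blind. The script should agree with each of you about as well as you agree with each other.
4. Save every trace with its call marked, confirm that cyclosporin A raises capacity if you included it, and check that hits survive shifting the window by 15 seconds.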